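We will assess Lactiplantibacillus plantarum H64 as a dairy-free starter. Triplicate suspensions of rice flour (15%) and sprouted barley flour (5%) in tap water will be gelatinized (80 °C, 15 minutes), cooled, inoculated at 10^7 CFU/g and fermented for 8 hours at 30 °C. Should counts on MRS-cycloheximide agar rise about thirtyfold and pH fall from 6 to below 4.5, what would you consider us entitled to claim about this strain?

The heating step pasteurises the suspension without sterilising it, and sprouted barley carries a substantial microbiota. With no uninoculated control described, could resident organisms be responsible for the growth and acid?

They would have to rival an inoculum of 10^7 CFU/g within eight hours. Fifteen minutes at 80 °C kills nearly all vegetative cells, including the native lactic acid bacteria most likely to be counted on MRS. The survivors will mainly be Bacillus spores, at perhaps 10^2 to 10^4 per gram of suspension as a rough estimate. These would start at least a thousandfold behind, need time to germinate, and be increasingly inhibited as the pH fell. They could not plausibly supply much of a final count near 3 × 10^8 CFU/g, and cycloheximide suppresses yeasts and moulds on the plates. Nor would the flours acidify this far by themselves. The changes can reasonably be attributed to H64.

A thirtyfold increase is about 1.5 log units, or five doublings averaging roughly 100 minutes each. That is credible for L. plantarum at 30 °C with sugars and amino acids from sprouted barley, and such a population can readily acidify a weakly buffered cereal suspension.

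Provided the triplicates agree, you would be entitled to claim that H64 grows well in this rice and sprouted barley base without dairy ingredients, reaches about 3 × 10^8 CFU/g and lowers the pH below 4.5 within eight hours, making it an effective acidifying starter for this substrate.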